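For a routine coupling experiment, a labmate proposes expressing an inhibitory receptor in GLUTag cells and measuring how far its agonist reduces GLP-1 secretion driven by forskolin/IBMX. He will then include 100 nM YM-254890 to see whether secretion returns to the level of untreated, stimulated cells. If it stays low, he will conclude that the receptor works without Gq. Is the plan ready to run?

The pairing of YM-254890 with forskolin/IBMX in GLUTag cells is what needs attention. Even at his dose, the inhibitor lowers that response by itself. It could relieve the receptor's inhibition while imposing its own, leaving secretion low and hiding the rescue he is looking for.

A better background is 300 nM PMA, a phorbol ester whose response the inhibitor spares. He should collect unstimulated, stimulus-only and stimulus-plus-agonist samples from control and receptor-expressing cells, all with and without inhibitor. Each agonist value is then divided by the stimulus-only value from the same treatment, with raw values kept in view.

Besides confirming that the background holds steady, he must see clear inhibition by the agonist. That is not guaranteed, since agonist-driven inhibition through GPR17, for example, is marginal under PMA. If his effect vanishes, 50 mM KCl is worth trying with the same checks, though evidence that it escapes suppression is limited.

PMA might also obscure a Gq contribution through protein kinase C, which his report should mention. I would approve the revised plan, reading weakened inhibition as support for Gq and clear, unchanged inhibition as not requiring it.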